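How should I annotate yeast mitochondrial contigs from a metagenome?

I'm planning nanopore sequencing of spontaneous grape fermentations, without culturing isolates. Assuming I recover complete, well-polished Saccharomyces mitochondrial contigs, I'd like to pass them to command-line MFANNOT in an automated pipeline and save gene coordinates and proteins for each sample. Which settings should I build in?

Most people would set table 3, the Saccharomyces mitochondrial code, and save whatever comes out. Under that table, though, MFANNOT can start genes at AUA and put their 5′ ends in the wrong place. The table's reading of AUA as methionine is presumably responsible. This happens during annotation, so it applies to polished metagenomic contigs just as it does to assemblies from isolates.

Before automating, run several contigs and the curated S. cerevisiae reference under tables 3 and 4. Line up the raw core gene calls with curated homologs and see whether table 4 replaces AUA starts with the conserved AUG, whichever way the boundary moves.

Keep gene finding and translation as separate stages. Table 4 proteins would wrongly carry leucine at CUN and isoleucine at AUA. Also flag unusually short or long genes for manual repair, since table 4 can leave truncations, intron errors and readthroughs.

If the pilot shows table 4 restoring the starts, build in its coordinates. If table 3 already matches the homologs, keep those. In both cases, translate with table 3.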